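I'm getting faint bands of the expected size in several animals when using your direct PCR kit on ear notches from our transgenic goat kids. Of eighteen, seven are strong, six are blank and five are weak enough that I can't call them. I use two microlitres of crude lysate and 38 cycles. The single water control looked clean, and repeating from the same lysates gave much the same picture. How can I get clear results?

My best bet is that the faint bands are trace carryover between animals, made visible by 38 cycles. A clean water control doesn't test the notcher, and repeating from the same lysates reproduces anything already in them.

The causes worth considering, in order, are these:

- Tissue or blood from a positive kid contaminated the sample. Resample cleaned ears with disposable punches, or scrub the tool, soak it in fresh 10% bleach for ten minutes and rinse well. Ethanol won't destroy DNA.
- Crude lysate is inhibiting true positives. Use less tissue, spin down the debris and dilute the supernatant. Inhibition could also be hiding positives among your blanks.
- The transgene is present in only some cells. Injected founders can be mosaic, and twins occasionally share blood cells. Both call for qPCR on purified DNA from a second tissue, such as hair roots.

The quickest check is to run the five weak lysates neat, at 1:5 and at 1:20, using 1 µl in a 20 to 25 µl reaction for 32 cycles. Include a strong positive, known wild-type goat tissue and three water controls. Amplify an endogenous goat gene in parallel, including from the six blanks.

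If both products improve with dilution, you have inhibition. If the endogenous band is strong while the transgene disappears, you have carryover or a small fraction of positive cells. Fresh notches separate those, since carryover should vanish while mosaicism usually persists. Only call a kid negative when its endogenous control works.

If any remain unclear, column purify the fresh samples and run qPCR or digital PCR against a reference gene, keeping those animals until you have the result. When resampling, handle the doubtful kids before the strong positives and freeze a spare piece of each notch.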